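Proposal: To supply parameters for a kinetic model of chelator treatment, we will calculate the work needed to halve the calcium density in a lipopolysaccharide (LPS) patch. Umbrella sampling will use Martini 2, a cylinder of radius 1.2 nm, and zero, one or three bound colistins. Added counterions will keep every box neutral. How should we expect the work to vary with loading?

Review: Most readers will ask about net-charge artifacts from adding a cationic peptide, but your boxes are all neutral. My concern is that one fixed endpoint is assumed to mean the same thing in three different mixtures. A material driven far from its preferred composition may change state along the way, and each mixture may do so at a different point. The calculated work then includes that change for some and omits it for others.

For this model, the change is known to be freezing. The headgroup sugars, ions and water can lock up as calcium leaves, and with more colistin, less needs to leave. You may therefore find that the work rises with loading, and your kinetic model would predict that colistin protects against chelators. That could be backwards. Limited atomistic evidence points to slightly easier displacement with one colistin, without freezing. The freezing may be an artifact, although polymyxins do order real LPS.

Please screen every window before exporting any parameter. Average separate lateral density maps of calcium, LPS core and headgroup water over the last microsecond, and look for blur turning into sharp spots. For the same period, plot the mean root mean square fluctuation of the lipid A phosphates against calcium density, using the unbiased, peptide-free membrane as the baseline. If any loading freezes before half depletion, don't enter its work as a pure displacement cost. Check the sign atomistically, with and without colistin, using the same diagnostics.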